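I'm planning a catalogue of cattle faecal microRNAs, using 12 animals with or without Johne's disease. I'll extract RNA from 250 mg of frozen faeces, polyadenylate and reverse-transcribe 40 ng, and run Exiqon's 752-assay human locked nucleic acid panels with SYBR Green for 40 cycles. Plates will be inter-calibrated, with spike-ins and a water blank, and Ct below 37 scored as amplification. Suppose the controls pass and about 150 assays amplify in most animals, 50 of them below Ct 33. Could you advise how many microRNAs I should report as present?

These panels were developed for human tissues, cells and biofluids. Treating amplification as detection relies on the input being mostly mammalian RNA, against which the primers were designed to discriminate. Cattle faecal RNA is overwhelmingly microbial, with dietary material and only a small host contribution, and much of it is fragmented.

The chemistry does not select for microRNAs before PCR. Poly(A) polymerase tails any RNA with an accessible 3′ hydroxyl, so a vast variety of ribosomal, transfer and other RNA fragments becomes cDNA carrying the same tag. Locked nucleic acid primers improve discrimination, but their target-matching regions are short, and SYBR Green reports whatever they amplify. The species difference is a lesser problem, since many cattle and human microRNAs are identical, although divergent or cattle-specific ones will be missed.

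The off-target signal need not be large. A Ct in the mid-thirties corresponds to roughly a handful to tens of templates, and Ct 33 to perhaps tens or hundreds. Even very inefficient priming on abundant microbial sequences could supply that. Only about one assay in ten would have to misfire to account for half of the 150, which is entirely plausible. The water blank lacks this background, and spike-ins show only that the reactions work. Agreement between animals is also weak reassurance, because they share much of their microbiota.

No number can yet be reported as present. The defensible statement is that about 150 assays amplified, 50 below Ct 33, and that these are candidates. The real count is probably well below 150, and even the strongest 50 may include artefacts. Check each target against cattle sequences, compare melt curves with synthetic standards or bovine tissue, and run controls without reverse transcriptase and with host-free microbial RNA. Then confirm the survivors by small RNA sequencing mapped to bovine microRNA loci, and catalogue only those confirmed.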